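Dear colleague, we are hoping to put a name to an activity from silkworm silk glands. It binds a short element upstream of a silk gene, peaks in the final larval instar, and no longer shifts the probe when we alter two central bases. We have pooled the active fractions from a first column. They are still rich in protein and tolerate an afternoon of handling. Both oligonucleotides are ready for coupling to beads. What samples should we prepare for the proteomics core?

Most people would put half the pool on each bead type and subtract one protein list from the other. Unfortunately, indiscriminate binders can overwhelm that comparison, and slight binding to mutant DNA can eliminate the right answer. I suggest crossing the beads.

Use final-instar material in gel-shift salt with titrated poly(dI-dC), and keep DNA loading equal. For the test sample, clear half on mutant beads, then capture from its supernatant with new wild-type beads. For the control, deplete the other half on wild-type beads, then offer its supernatant new mutant beads. Each incubation takes around an hour in the cold. Both samples end up cleaner, and the control has little factor left to contribute.

Since precedent is scant, check that activity survives the mutant clearing and largely disappears during wild-type depletion. Heavy loss during clearing means abandoning this plan.

Wash the final beads alike, elute stepwise with salt, and send the active fraction alongside its control equivalent. Shortlist by spectra and distinct peptides, then try rebuilding the shift with single and combined candidates.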